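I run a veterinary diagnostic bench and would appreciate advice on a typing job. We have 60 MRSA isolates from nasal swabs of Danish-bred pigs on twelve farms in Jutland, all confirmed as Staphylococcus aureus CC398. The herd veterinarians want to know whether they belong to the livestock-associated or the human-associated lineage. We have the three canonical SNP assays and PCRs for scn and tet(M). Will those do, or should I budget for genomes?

Use the canonical SNP assays and read them in the usual way. They undercount livestock association where animals carry a lineage outside the classic livestock clade, as happens in China, whose regional animal clade types as human. Your isolates come from Danish-bred pigs in Denmark, where the classic lineage predominates. That is the lineage the assay was designed to recognise.

1. Start from a pure culture of each isolate, extract DNA and keep the farm identifier with the sample. Mixed cultures can produce conflicting allele calls.

2. Run all three SNP assays with a known livestock-lineage control, a known human-lineage control and a no-template control. Accept the run only if the controls behave as expected.

3. Assign isolates with concordant livestock alleles to the livestock-associated lineage, and read concordant human alleles as the human type. Repeat weak or conflicting calls from a fresh colony.

4. Run the scn and tet(M) PCRs as a consistency check. Classic livestock isolates usually carry tet(M) and lack scn, while human-associated isolates generally show the reverse. Both genes are on mobile elements, so one unexpected result should not overturn clear SNP calls.

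5. Reserve sequencing for isolates whose results remain contradictory, such as one with human alleles, no scn and tet(M) present. Leave those unresolved until they have been placed among reference genomes.

6. Report the lineage and both gene results for each isolate, then summarise by farm. Explain that lineage describes ancestry and does not show which herd infected which.

You can expect most or all of these isolates to type as livestock. There is no need to assemble a regional genome collection or derive new farm markers for this question. Budget for genomes across the whole set only if the veterinarians later want to trace spread between farms, which three SNPs cannot resolve.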